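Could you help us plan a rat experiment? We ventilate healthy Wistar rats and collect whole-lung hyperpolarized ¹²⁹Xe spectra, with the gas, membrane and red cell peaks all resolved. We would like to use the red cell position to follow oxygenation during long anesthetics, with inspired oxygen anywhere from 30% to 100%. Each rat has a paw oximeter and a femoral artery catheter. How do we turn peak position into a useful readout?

Build a rat calibration against arterial oxygen pressure, because your oximeter will plateau while the peak may keep moving. In pigs, the red cell shift falls with oxygenation, reversing the human trend, and apparently loses another 2 ppm between 40% and 100% oxygen despite full saturation. Rats reportedly share the direction, but evidence is sparse and pig coefficients should not be borrowed.

Randomize several oxygen levels, hold each for about 20 minutes, and sample arterial blood just before scanning at constant inflation. Confirm that the membrane peak stays still, regress the red cell shift on pressure, and test predictions in separate rats.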